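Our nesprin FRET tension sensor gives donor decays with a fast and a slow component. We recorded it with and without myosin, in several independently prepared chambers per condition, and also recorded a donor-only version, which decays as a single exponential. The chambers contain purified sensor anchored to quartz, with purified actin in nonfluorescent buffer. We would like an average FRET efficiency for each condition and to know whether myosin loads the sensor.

A fast component needs separating out when it comes from tissue autofluorescence. These chambers hold purified proteins in nonfluorescent buffer, so that source is absent. Both components belong to the sensor, and the ordinary amplitude-weighted average is appropriate. The comparison also uses one intact construct throughout, so doubts about truncated controls, which usually read shorter than their sensors but occasionally longer in mouse embryos, do not enter.

After a pulse, a donor without an acceptor decays at rate 1/τD. An acceptor adds a transfer rate k, giving

1/τ = 1/τD + k.

The fraction of excitations transferred is kτ, which equals 1 − τ/τD. Molecules with different separations or orientations have different values of k, and their summed emission can be approximated by

F(t) = a1·exp(−t/τ1) + a2·exp(−t/τ2).

Because the donor is the same in both populations, each amplitude is proportional to the number of excited molecules in that population. Averaging efficiency over molecules therefore gives

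τmean = (a1τ1 + a2τ2)/(a1 + a2), and E = 1 − τmean/τD.

Discarding the fast term here would throw away the molecules with the most FRET. Proceed in the standard way.

1. Sum the photons from the coated surface in each chamber.
2. Fit F(t), convolved with the instrument response, by Poisson maximum likelihood. Allow a constant for detector background and leave both lifetimes free.
3. Inspect the residuals, then calculate τmean.
4. Fit the donor-only decay for τD, confirm that it exceeds τmean, and calculate E.
5. Compare conditions with chambers as replicates, reporting the difference and its confidence interval.

Pulling separates the fluorophores and reduces k. A longer τmean and lower E with myosin therefore support loading of the sensor. Expressing that change in piconewtons would require a separate force calibration of the module.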